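At a glance, I'd have counted the whole enzyme-resistant band in the replication assay I've been reading about as DNA that restarted beyond damage. Restarted molecules escape cutting because they have single-stranded gaps. But copies of the opposite strand can also survive, for reasons unknown, and they run at the same length, exaggerating restart.

I'd have misjudged the phage stock too. It can give one density band and uniform electron micrographs, yet hold two different bacterial viruses of similar build. Nobody knows why they stay together through repeated plaque picking. Sequencing tells them apart.

These share no mechanism that I can see. In both, though, the property measured is one that two different things have in common, so a mixture looks pure. Now for my own job.

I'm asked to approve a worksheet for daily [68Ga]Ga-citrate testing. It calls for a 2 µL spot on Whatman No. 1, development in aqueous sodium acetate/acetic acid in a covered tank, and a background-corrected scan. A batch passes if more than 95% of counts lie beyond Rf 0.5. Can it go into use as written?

Everything beyond 0.5 is my resistant band, or my single layer of phage: I'd be assuming that it has one occupant. A second would raise the apparent purity and could let a poor batch through. And with this paper and buffer, free gallium can form two peaks, near 0.2 and 0.95, the faster coinciding with citrate. Results elsewhere are mixed, so I need to see what our own eluate does.

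I needn't identify the extra species as the sequencers did, since changing the support should suffice. I'll rewrite the sheet for iTLC-SG, with 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water, plus a second strip in acid-citrate-dextrose solution A for colloid. I'll sign once the acetate system puts product near 0.9 and eluate near 0.1, with no eluate counts in the product region.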